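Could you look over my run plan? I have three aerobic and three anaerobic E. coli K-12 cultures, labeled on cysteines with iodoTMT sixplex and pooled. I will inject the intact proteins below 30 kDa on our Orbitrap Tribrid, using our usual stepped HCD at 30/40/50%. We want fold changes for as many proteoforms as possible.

Change to two MS2 scans per precursor: CID at 25% normalized energy for identification and HCD at 80% for reporters. Intact proteoforms release reporters poorly at energies that suit sequencing. Your stepped scan may therefore give all six channels for only about a quarter of cysteine-containing identifications, even though the ratios you do get look accurate. Expect roughly 30% fewer identifications with paired scans, but up to about twice as many quantified proteoforms. Even then, plan on complete reporters for only around 60% of cysteine-containing identifications, and check that share in a pilot.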